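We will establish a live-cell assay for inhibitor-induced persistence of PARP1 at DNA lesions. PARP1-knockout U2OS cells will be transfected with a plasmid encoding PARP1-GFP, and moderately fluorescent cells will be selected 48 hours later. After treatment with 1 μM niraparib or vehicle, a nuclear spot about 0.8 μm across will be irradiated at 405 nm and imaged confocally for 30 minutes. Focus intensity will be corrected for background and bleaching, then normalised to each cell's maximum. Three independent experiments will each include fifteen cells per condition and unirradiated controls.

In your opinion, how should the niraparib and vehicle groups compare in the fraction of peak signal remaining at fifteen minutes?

The niraparib group should retain a clearly larger fraction of its peak signal at fifteen minutes. Vehicle foci should peak within roughly the first minute or two and then fade substantially, while treated foci should decline much more slowly. The exact fractions will depend on the laser dose.

PARP1 binds DNA breaks and modifies itself and nearby proteins with poly(ADP-ribose). This promotes its release and recruits repair factors such as XRCC1. Niraparib at 1 μM is well above the concentration needed to inhibit this activity, so release and repair are delayed and PARP1 continues to occupy the damaged region, whether by staying bound or by repeatedly rebinding.

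One might wonder whether the GFP tag or plasmid expression changes recruitment speed relative to native PARP1. To change this comparison, however, the construct would have to lose its activity-dependent release or be abundant enough to overwhelm it. GFP fusions of PARP1 ordinarily retain DNA binding and catalysis, and selecting moderately fluorescent cells limits overexpression. Both groups carry the same construct, with no endogenous PARP1 competing, and a shift of seconds in recruitment would have little effect on a fifteen-minute reading normalised to each cell's peak.

The design is suitable as written. Comparing the fraction remaining across the three experiments, with each experiment as a replicate, should show greater persistence with niraparib.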